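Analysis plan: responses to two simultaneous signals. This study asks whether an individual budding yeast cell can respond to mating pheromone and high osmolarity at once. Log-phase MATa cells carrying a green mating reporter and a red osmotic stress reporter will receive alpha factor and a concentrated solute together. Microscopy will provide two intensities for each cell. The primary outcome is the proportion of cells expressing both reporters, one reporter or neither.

Osmolyte. We will use KCl. Although sorbitol is well tolerated alone, 1 M sorbitol with 10 µM alpha factor can kill roughly a third of cells within two hours, whereas the expected loss in 0.75 M KCl is nearer one in twenty. Dead cells stop making reporter and can fluoresce red, so scoring every cell could make compatible responses appear mutually exclusive.

Treatment. Normal-strength synthetic complete medium containing 1.5 M KCl (1.12 g per 10 mL) and 20 µM alpha factor will be mixed 1:1 with culture, giving 0.75 M and 10 µM. If a milder shock is needed, the final KCl concentration will be 0.5 M.

Viability. The expected losses rest on limited strain evidence and have no established mechanism, so we will first pilot untreated, pheromone-only, KCl-only and combined conditions. Samples will be stained with 0.01% methylene blue before treatment, at two hours and at the endpoint. We will count several hundred cells per condition and calculate the dead fraction as blue cells divided by total cells. If combined treatment kills far more than about one in twenty at two hours, the single-treatment controls will guide which dose we lower.

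Exclusions. Dead cells will be removed using a viability criterion independent of both reporters, and the excluded fraction will be reported for every condition. Identically treated reporter-free cells will reveal spurious fluorescence and set the positivity thresholds.

Outcome. We will calculate the four response proportions among living cells over about three hours. KCl can delay mating induction by roughly half an hour while only modestly lowering its maximum, so one early measurement could mistake delay for suppression. Our fluorescent reporters may have their own timing.

Interpretation. Any separate silent or red-only group will be checked for death before it is called a signaling state. Any sorbitol control will be analyzed for survivors only, and viability will be rechecked if the strain, dose, salt or order of addition changes.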